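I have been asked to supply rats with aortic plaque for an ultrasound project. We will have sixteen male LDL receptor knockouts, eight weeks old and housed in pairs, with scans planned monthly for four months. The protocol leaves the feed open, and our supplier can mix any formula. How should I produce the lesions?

Whatever I add to the food will enter animals chosen because they remove it slowly. With the exit narrowed, an ordinary challenge might accumulate to a lethal level. Here the missing receptor limits lipoprotein uptake, so pushing hard for plaque could leave me nothing to scan.

In ApoE knockout rats, a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid can kill them all within two weeks, apparently by pulmonary edema, while wild types last for months. Overload is only the probable explanation, findings differ among labs, and my mutation is different. I therefore have a suspicion to test.

I'll put three knockouts on a cholate-free Western diet for at least four weeks, leaving thirteen on chow. I'll check breathing twice daily, and lipids at baseline, day five and weekly. Labored breathing means euthanasia. Lipids that keep climbing steeply, or edema or emboli at necropsy, will rule the diet out.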